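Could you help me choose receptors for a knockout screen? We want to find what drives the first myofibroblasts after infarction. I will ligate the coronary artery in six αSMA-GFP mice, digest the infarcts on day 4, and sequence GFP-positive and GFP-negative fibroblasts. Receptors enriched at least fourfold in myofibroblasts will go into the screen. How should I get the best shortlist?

Sort on αSMA antibody staining, using RNA-preserving fixation, before ranking any receptors. On day 4, most green cells are true myofibroblasts, but expect roughly four in five αSMA-positive cells to lack GFP, probably because the reporter lags. They would fill your negative sample and pull real hits below your fourfold cutoff. Compare antibody-positive fibroblasts with those negative for both signals, after testing RNA quality. If later biology would serve, GFP sorting becomes reliable around day 10. Evidence for this timing is limited, so first co-stain on your chosen day and count how many αSMA-positive cells are green.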